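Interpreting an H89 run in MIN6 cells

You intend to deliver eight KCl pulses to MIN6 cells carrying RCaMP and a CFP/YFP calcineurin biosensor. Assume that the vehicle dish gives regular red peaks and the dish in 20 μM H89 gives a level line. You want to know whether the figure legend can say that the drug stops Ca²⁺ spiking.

Spikes survive this treatment, but RCaMP stops showing them. Repeat the eight pulses in matched cells expressing RCaMP and the higher-affinity YC-Nano50, dropping the biosensor because it occupies the same CFP/YFP channels. Include a vehicle dish, where both indicators must respond. In the treated dish, keep H89 present from before the first pulse through every washout. Take as spikes the reversible YC-Nano50 peaks that follow KCl and exceed buffer-only controls. When these accompany a level RCaMP line, write in the legend that spikes persist under H89 in parallel cells.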